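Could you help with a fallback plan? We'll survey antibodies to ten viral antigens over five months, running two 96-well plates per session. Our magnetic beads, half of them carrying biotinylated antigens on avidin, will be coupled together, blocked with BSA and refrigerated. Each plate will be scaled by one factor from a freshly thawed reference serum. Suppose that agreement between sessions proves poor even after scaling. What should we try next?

Look at what grows older between sessions: a preparation made once and then left in liquid. Unless its reactions have really been stopped, such material moves steadily away from its starting state. Even sediment samples dosed with mercury can go on making carbon dioxide while they await analysis.

Your serum is freshly thawed, but your bead-bound antigens age. Weeks at 4°C raise some signals and lower others, especially for biotinylated antigens, probably owing to protein instability. One scaling factor can't correct opposite movements, so you could report a seasonal trend that belongs to the beads.

I would couple a new batch and freeze it at once, or better, do so from the outset. Both directly coupled and avidin-captured antigens tolerate one freeze-thaw in normal bead storage buffer. Put single-session aliquots, 120,000 beads per region for your two plates, at −80°C in the dark. Hold one set at 4°C and compare it with a thawed set after 24 hours, using triplicate dilutions of positive serum. Aim for a coefficient of variation below 10%, and couple any antigen that fails in small fresh batches. Because months of frozen storage are less well documented, plot your reference serum separately for each antigen, and discard thawed leftovers.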